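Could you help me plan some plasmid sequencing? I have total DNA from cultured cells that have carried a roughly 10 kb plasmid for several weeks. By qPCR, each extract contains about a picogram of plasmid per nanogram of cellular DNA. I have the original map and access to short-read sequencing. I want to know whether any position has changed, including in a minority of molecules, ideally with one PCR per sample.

Point your two primers toward each other, in unique sequence, with their 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL. Keep the binding sites separate, leaving roughly 85 bp between the 3′ ends.

You might expect the short amplicon to take over, but this enzyme also makes a product comprising the entire circle plus those 130 bp, nearly as efficiently as with outward-facing primers. It contains an internal copy of each binding site. The usual back-to-back design would replace about 50 bases with oligo sequence and conceal changes there.

1. Assemble 10 µL reactions containing GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and up to a few nanograms of extract. Include an outward-facing pair as a control.
2. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
3. Separate the two products on 0.7% agarose and purify the upper one. If it is faint, titrate the template and extend for longer.
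4. Sequence, assemble de novo and merge the duplicated ends. Trim terminal primer sequence. Call each binding site from reads extending beyond that primer's 5′ end, because those come from the internal copy.
5. Map the reads back, and inspect sudden depth changes outside the overlap for deletions.
6. Set your minor-variant threshold with a clonal plasmid processed alongside. If its errors stay below 0.3% using bases above Q30, a 0.5% cutoff is reasonable.

Recovery of variants under the primers follows from the geometry but has not been directly tested. The short product might also carry oligo sequence into internal copies, so check mixed calls there with a separate flanking PCR. Finally, tandem integrated copies also give the long band, so it cannot prove that your plasmid is still circular.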